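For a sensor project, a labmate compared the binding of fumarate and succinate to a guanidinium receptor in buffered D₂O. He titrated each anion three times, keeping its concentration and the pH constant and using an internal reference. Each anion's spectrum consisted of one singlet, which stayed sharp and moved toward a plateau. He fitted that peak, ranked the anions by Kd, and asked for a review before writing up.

Inequivalent protons on one molecule can yield different apparent Kd values, sometimes different enough to overturn an affinity order. When a molecule offers several signals, one therefore fits them separately, shares a Kd unless large, saturating shifts conflict, and tests the order without each signal.

In this experiment, each anion has just one singlet. Fumarate's two nonexchanging protons are equivalent, as are succinate's four. He passed over no other probe on either anion, a shared fit would be identical to his own, and dropping the signal would leave no data. His approach is correct, and he can finish in the ordinary way.

1. He should confirm from his records that the pH and reference stayed steady, since either could distort a plateau.
2. He should use δ = δ₀ + Δδmax·L/(Kd + L) if the receptor concentration L is in excess. If Kd is comparable to the anion concentration P, the bound fraction becomes [S − √(S² − 4PL)]/(2P), with S = P + L + Kd.
3. He should show the curves and their residuals. The bend toward a plateau is what allows Kd to be separated from Δδmax.
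4. He should check stability with a few hundred refits, changing the initial guesses and leaving out a random titration point each time.
5. He should calculate confidence intervals from the repeat titrations or a bootstrap, because the scatter of those refits is too narrow.
6. He should compare about 10,000 pairs of bootstrap draws and state how often each anion has the lower Kd.

If the difference is clear relative to its uncertainty, he can report the ranking as it stands. Otherwise, he should say that these titrations do not distinguish the two affinities.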